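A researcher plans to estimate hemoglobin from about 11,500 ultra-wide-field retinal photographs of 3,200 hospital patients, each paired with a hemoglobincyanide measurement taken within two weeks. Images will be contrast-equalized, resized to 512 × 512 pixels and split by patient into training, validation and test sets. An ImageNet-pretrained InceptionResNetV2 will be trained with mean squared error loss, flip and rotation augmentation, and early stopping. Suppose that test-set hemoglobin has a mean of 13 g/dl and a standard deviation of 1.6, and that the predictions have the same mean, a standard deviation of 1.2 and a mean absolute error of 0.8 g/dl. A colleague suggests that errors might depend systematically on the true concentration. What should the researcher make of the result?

I'll trace what each step does to the hemoglobin signal. Contrast equalization alters colour and intensity cues, and resizing blurs fine vessels. Flips and rotations should be harmless, while the two-week window adds mismatch in patients who bleed or receive transfusions. These steps weaken the information available, and squared-error training responds by pulling uncertain predictions towards the mean.

How large is that pull? The slope of predicted against true hemoglobin equals their correlation times 1.2/1.6, so it cannot exceed 0.75. With roughly normal errors, a mean absolute error of 0.8 implies a root mean squared error near 1.0. The covariance is then (2.56 + 1.44 − 1.0)/2, or 1.5, giving a correlation near 0.78 and a slope near 0.6.

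By rough linear extrapolation, a true 10 g/dl would read about 11.2, a true 8 about 10, and a true 16 about 14.8. Those biases exceed the headline error and can cross clinical thresholds. Noise in the hemoglobincyanide assay is far too small to explain them, and the matching means simply reflect opposite errors cancelling.

I think the colleague is right. The model carries real information, improving on the roughly 1.3 g/dl error from always guessing 13, but it overestimates low values and underestimates high ones, so it will understate anemia and miss cases at the usual cutoffs. The researcher should plot residuals against measured hemoglobin, report bias and error by concentration band, and choose a screening threshold on validation data before testing sensitivity. Stretching the predictions would reduce this bias at the cost of more scatter.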